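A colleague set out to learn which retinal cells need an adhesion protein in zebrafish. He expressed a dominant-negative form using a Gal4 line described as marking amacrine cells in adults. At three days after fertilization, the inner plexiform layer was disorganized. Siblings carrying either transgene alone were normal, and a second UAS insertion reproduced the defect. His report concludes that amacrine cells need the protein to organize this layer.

The controls tie the defect to the construct, but the cell type rests entirely on a description of adults. In larvae, the line might also be active in ganglion or bipolar cells, which contribute to the same layer. Both UAS insertions would then affect those cells too.

The essential addition is a count of labeled cells in three-day retinas. He should cross the driver to a nuclear reporter, rear the fish as before, and counterstain all nuclei in the region he assayed. Cells should be classified by position and established markers, independently of the reporter. Markers matter because some amacrine cells sit among ganglion cells. For every class, labeled cells divided by total cells gives coverage. Labeled amacrine cells divided by all labeled cells gives specificity.

If labeling is essentially confined to amacrine cells, his assignment is supported. Otherwise, the report should name each substantially labeled class as a possible site of action. Singling out amacrine cells would then take a verified driver that spares the others and still produces the defect.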